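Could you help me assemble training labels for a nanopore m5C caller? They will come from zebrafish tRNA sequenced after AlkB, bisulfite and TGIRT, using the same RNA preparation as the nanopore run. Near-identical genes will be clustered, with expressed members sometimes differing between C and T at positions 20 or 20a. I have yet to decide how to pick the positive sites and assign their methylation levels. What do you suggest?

Biological differences between the two datasets aren't a problem, since both use one preparation.

Be careful, though, about giving a single label to a family of different molecules. A reading error peculiar to one member becomes a supposed property of the others, and anything trained on that label inherits it.

At these D-loop positions, the T genes' transcripts can hold a modified uridine, probably acp3U. It is untouched by AlkB, and TGIRT often puts G opposite it, giving a C in the final read. You could end up teaching your caller that a uridine modification is m5C. Treating those members as mere dilution would inflate the false label.

Begin by tabulating the encoded base for every expressed member, and hold back all mixed C/T sites. For these, sequence untreated and AlkB-only aliquots, assign reads using other distinguishing bases, and check how often the T members show C without bisulfite. Admit a site as positive when the independently assigned C members retain C after conversion, and take its level from those reads alone. Leave unresolved sites unlabelled, because they aren't proven negatives either.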